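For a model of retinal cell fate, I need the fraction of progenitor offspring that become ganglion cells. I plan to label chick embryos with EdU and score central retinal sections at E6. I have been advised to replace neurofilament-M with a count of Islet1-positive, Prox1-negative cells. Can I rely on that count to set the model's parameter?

You can use it as a working estimate, but its accuracy has not been established. What it does achieve is the exclusion of Prox1-positive horizontal cells.

Consider where each signal comes from. Neurofilament-M at E6 labels some cells from each neuronal class, so its count is a sum of ganglion, amacrine, horizontal, bipolar and photoreceptor terms. One sum cannot give you the ganglion term.

Among EdU-labeled cells, write the Islet1 count as I = G + H + C + X. Here G is labeled ganglion cells, H is horizontal cells, C is early cholinergic amacrine cells, and X is anything else. Rejecting Prox1-positive cells removes H. The term C, whose size is unknown and may be small, survives because those cells lack Prox1. They lack AP2α as well, so remove them by staining for choline acetyltransferase.

That leaves G + X. Probe X by co-staining for AP2α in every group. If you find overlap, exclude those cells too, and if you find none, keep the total. Divide by all EdU-positive cells and enter that fraction as your E6 estimate.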